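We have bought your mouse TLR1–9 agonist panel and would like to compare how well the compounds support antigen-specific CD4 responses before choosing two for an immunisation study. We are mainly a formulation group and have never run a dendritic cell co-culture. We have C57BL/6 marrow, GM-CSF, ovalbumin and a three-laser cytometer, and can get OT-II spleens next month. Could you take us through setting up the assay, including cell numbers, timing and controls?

I would pulse dendritic cells with ovalbumin and each agonist, wash, then measure OT-II division. Practise the marrow culture before the spleens arrive.

Seed 2 million marrow cells per 10 cm bacteriological dish in 10 ml RPMI with 10% FBS, glutamine, antibiotics, 50 µM 2-mercaptoethanol and 20 ng/ml GM-CSF. Add 10 ml on day three, replace half on day six, and harvest loose cells on day seven.

Plate 10,000 per round-bottom 96-well overnight with ovalbumin and three agonist doses spanning each recommended range. Pilot ovalbumin at 1 to 100 µg/ml, choosing a dose giving modest division alone. Use endotoxin-free material, since contamination masks agonist differences.

Wash twice and add 50,000 negatively selected, CellTrace Violet-labelled OT-II CD4 cells in 200 µl without GM-CSF. Use CFSE if you lack a violet laser. After three days, stain for viability, CD4, Vα2 and CD44, and save supernatants for IFN-γ.

Run triplicates, including T cells alone, co-cultures without antigen, ovalbumin alone, each agonist without antigen, vehicle, and 1 µg/ml OVA 323-339 peptide as the positive control.

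TLR7 and TLR9 agonists can make these DCs suppress division through nitric oxide and prostaglandin E2. Washing may not prevent this, so check parallel co-cultures, including ovalbumin alone, with 40 µM L-NMMA plus 10 µM indomethacin to block both, since either alone rescues poorly.

Choose on divided cell numbers, cytokines and viability across three marrow preparations, favouring agonists that suppress least without inhibitors, as rescued rankings may not hold in mice. These DCs can respond weakly to TLR3 and TLR5 agonists, so retest those with splenic DCs or a small in vivo pilot before rejecting them.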